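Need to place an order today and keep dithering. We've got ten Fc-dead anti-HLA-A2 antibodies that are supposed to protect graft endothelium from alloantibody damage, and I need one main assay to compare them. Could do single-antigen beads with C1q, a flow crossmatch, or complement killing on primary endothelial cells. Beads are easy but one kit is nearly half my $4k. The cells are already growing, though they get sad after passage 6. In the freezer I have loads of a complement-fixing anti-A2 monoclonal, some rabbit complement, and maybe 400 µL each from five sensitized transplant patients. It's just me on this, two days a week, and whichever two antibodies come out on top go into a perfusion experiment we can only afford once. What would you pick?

I'd pick complement killing on your endothelial cells, using the patient sera. It's closest to the perfusion experiment, and ranking against one monoclonal could just reward blockers that share its epitope. Order a viability dye, IFN-γ and enough complement to finish on one lot.

1. Confirm that the cells are HLA-A2 positive today if you can, and freeze early-passage vials.

2. Set up with the monoclonal. Give cells 48 hours of IFN-γ at about 200 U/mL, then 30 minutes of blocker, 30 minutes of antibody and an hour of complement. Titrate complement from about 25% downward, since rabbit serum alone can kill human cells.

3. Check each patient serum for killing, then test all ten blockers at a saturating dose, around 50 µg/mL. In 384-well plates, 20 µL of 1:4 serum in duplicate uses about 150 µL per patient, including isotype and inactivated-complement controls. Include blocker plus complement without serum too.

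4. Titrate the best three or four with the remaining serum, and choose the two that protect most consistently across patients.

Antibodies against the cells' other HLA alleles can cause killing that no A2 blocker will stop, so check the typing against the patients' known specificities. If the sera kill too weakly, switch to flow for IgG binding or C4d deposition on the same cells. Buy beads only if you can't get A2-positive cells.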